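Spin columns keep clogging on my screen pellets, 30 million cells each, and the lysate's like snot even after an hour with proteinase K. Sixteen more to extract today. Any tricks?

You're almost certainly overloading the columns. A standard mini column takes about 5 million cells, and 30 million contain roughly 200 micrograms of DNA or more. The snot is that DNA, so more proteinase K time won't clear it.

For today, I'd use one maxi blood column per pellet, such as QIAamp Blood Maxi, if you can borrow them. Otherwise, split each pellet across six to eight minis:

- Resuspend completely in PBS before adding lysis buffer, since clumps turn into gel. For a DNeasy-type kit, use 200 microlitres per column.
- Scale everything else too, with 20 microlitres of proteinase K and 200 of buffer AL per column. Digest at 56 °C for 30 minutes with shaking.
- If it's still stringy, vortex hard or pass it five to ten times through a blunt 20-gauge needle. That shearing won't hurt a short screen PCR.
- Add 200 microlitres of ethanol per column, mix thoroughly and load. After washing, elute twice with warm buffer and pool by sample.

That means around 100 to 130 minis. If you haven't got them, salting out is cheap and scales well:

- Lyse each pellet in 6 mL of 50 mM Tris, 50 mM EDTA and 1% SDS at pH 8, with 30 microlitres of 20 mg/mL proteinase K, at 55 °C for several hours or overnight.
- Treat with RNase A, chill, add 2 mL of cold 7.5 M ammonium acetate, vortex, and spin at 4,000 g or more for 10 minutes.
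- Precipitate the supernatant with 6 mL of isopropanol, spin, wash with 70% ethanol, and dissolve overnight in TE.

Don't discard the clogged columns, because lost DNA is lost coverage. Recover the lysate, dilute it with the same PBS, AL and ethanol mix, and spread it over fresh columns, then wash and elute the originals too. Try one pellet first and leave the rest frozen, where they'll happily keep until maxis arrive.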